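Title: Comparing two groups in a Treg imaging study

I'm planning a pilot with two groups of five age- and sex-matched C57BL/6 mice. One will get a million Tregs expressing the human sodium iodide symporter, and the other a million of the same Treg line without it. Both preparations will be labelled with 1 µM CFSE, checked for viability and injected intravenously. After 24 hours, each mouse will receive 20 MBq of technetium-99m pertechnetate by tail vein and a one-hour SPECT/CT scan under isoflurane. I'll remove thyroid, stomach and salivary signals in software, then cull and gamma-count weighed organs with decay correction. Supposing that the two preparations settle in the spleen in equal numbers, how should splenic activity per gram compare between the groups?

The sodium iodide symporter carries pertechnetate into cells along with sodium, concentrating it well above the level in the surrounding fluid. Tissues that express it naturally, including the thyroid, stomach and salivary glands, become bright for this reason. The spleen has no appreciable symporter activity of its own, and neither do ordinary Tregs. Living reporter Tregs that settle there therefore add an active uptake route to an organ that otherwise holds tracer mainly in its blood and extracellular fluid.

That passive content deserves a moment's thought, because the spleen is rich in blood and will give counts in every mouse. Could it be mistaken for reporter cells? To create a false difference, splenic blood content or tracer clearance would have to differ systematically between groups. Your mice are matched, receive the same number of cells from the same line with the same CFSE label, and have the same tracer dose and anaesthesia. Passive uptake should therefore be similar in both groups, and your controls measure it directly.

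**Splenic activity per gram should be higher in the mice given symporter-expressing Tregs.** With equal numbers of cells arriving, the excess over the controls represents reporter-mediated uptake. The control spleens will show only background, even though they contain just as many transferred cells. The size of the difference depends on how many cells lodge there and how much functional symporter each carries, so your pilot will have to supply the fold change.

Express the results as decay-corrected percentage of injected dose per gram, keep the interval from tracer injection to cull consistent, and plot all five values per group with the difference in means and its confidence interval. The gamma counts will give the cleanest comparison, since an excised spleen receives no spillover from the neighbouring stomach.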